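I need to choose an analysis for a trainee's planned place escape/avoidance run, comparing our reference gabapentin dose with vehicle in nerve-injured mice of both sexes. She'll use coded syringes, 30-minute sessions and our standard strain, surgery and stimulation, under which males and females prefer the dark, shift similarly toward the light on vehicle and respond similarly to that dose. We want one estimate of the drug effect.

One estimate means folding two groups together, which shrinks an effect if either is flat or runs backwards. This assay can do that: under some conditions, females don't acquire the avoidance that males do, total time in light conceals the failure, and the pooled drug effect is halved.

But the groups have to differ for that to happen. Under our conditions, both sexes show avoidance and respond alike, which is exactly when pooling is appropriate.

I'll use the usual analysis, then. She'll take each mouse's percent time in light in the last five minutes minus the first five, pool the sexes, and report the difference between gabapentin and vehicle with its confidence interval.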